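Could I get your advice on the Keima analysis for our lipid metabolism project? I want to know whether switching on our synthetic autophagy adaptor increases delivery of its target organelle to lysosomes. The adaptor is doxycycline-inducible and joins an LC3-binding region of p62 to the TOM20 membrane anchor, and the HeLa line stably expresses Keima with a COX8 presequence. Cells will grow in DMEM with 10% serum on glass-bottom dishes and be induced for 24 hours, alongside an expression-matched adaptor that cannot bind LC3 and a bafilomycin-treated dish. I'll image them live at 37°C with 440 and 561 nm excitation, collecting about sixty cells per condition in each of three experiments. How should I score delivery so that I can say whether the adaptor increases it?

I first need the reporter to be watching the organelle that the adaptor targets. The project concerns lipids, but the TOM20 anchor puts the adaptor on the outer mitochondrial membrane and the COX8 presequence puts Keima in the matrix. They match, and delivery of a matrix reporter means more than turnover of the adaptor itself.

HeLa cells have essentially no Parkin, which could matter for damage-induced mitophagy, but this adaptor recruits LC3 directly. Doxycycline can disturb mitochondrial translation, and an overexpressed anchor could stress the membrane, but the induced, expression-matched LC3-binding mutant shares both burdens. Fixation would erase the pH gradient, but imaging is live. Keima also resists lysosomal proteases, so delivered signal should accumulate over 24 hours.

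That leaves the metric. Counting puncta would confound delivery with lysosome clustering and mitochondrial content, while raw 561 nm intensity would track reporter expression. A pixelwise excitation ratio, expressed as the acidic fraction of each cell's Keima area, largely avoids these problems. Bafilomycin neutralizes lysosomes, so that dish shows me what nonacidic Keima looks like on this microscope.

I am confident the standard ratiometric score suits this design. With identical acquisition settings throughout, I would subtract background, outline each cell, mask pixels with Keima signal in either channel and calculate 561/440. I would set one cutoff per experiment from the upper tail of the bafilomycin ratios, say the 99th percentile, and score each cell as area above that cutoff divided by total Keima area. Then I would average the sixty or so cells per condition and compare active adaptor with mutant across the three paired experiment means, reporting the difference and its confidence interval. A consistently higher acidic fraction with the active adaptor supports increased, LC3-binding-dependent delivery of mitochondria to lysosomes.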